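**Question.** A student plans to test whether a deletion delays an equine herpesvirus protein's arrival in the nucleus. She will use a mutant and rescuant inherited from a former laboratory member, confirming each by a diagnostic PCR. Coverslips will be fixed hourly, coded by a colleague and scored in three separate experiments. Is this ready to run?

**Model answer.** Scoring by eye invites concern about bias, but the coverslips are coded.

The weak point is that handed-down materials are presumed alike wherever nobody has looked. Stocks accumulate unadvertised defects, which then get interpreted as results. HepG2 liver cancer cells, for example, barely express the common enzyme NSD1, so a knockdown that changes nothing may be blamed on poor delivery.

Here the unexamined territory is everything beyond the PCR product. Another mutation delaying the protein in the mutant would falsely implicate the deletion, while one in the rescuant could mask a true delay.

She should first establish that the backgrounds match, since herpesvirus pairs with the expected alleles can differ by a dozen or more protein-altering mutations. She should sequence both working stocks completely, limit further passage, and compare all variants outside the repair. A match lets her proceed. A mismatch calls for a sequenced, matching parent or a newly derived and sequenced pair.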